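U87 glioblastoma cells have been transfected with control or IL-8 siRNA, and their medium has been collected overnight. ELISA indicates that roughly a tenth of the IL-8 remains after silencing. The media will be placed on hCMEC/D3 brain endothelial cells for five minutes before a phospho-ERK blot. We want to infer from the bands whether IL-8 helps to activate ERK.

Suppose the response is R = x/(x + 1), where x is ligand concentration divided by its half-maximal concentration. Silencing turns x into x/10.

If x is 100, R slips from 0.99 to 0.91, which a blot could miss. Diluting both media twentyfold makes x equal 5, so R falls from 0.83 to 0.33. The model is illustrative, and redundant factors may conceal the loss further.

Therefore, titrate control medium around 1:20, fix a dilution just below the plateau, and compare both media there. A difference supports a contribution at that dose.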